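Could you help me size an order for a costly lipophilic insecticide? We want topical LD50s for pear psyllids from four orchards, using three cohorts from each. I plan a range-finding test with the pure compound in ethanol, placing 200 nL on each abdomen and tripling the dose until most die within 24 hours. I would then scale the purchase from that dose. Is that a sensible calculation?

Your estimate assumes that the amount applied to a surface reflects the amount acting beneath it. When passage is restricted, a sensitive target seems to demand enormous doses. Chromosome mappers face something similar when a DNA-cutting enzyme works in thin tissue slices but falters in thick ones, possibly because it cannot readily get inside.

If your insects' waxy coat limits entry, the pilot will climb too high. You would overbuy, and might describe all four populations as tolerant.

In Asian citrus psyllids, a little nonionic surfactant makes already dissolved VU041 over ten times more potent by contact, probably by helping it spread and penetrate. I can't promise that for pear psyllids, but test it before escalating or switching solvents. Run 300, 100, 33, 11 and 3.7 ng with and without 0.01% Tween-80, giving each series its own vehicle control. If Tween increases the kill while its control mortality stays below 10%, size your order from that curve and keep 0.01% in every dose and control for all four orchards.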